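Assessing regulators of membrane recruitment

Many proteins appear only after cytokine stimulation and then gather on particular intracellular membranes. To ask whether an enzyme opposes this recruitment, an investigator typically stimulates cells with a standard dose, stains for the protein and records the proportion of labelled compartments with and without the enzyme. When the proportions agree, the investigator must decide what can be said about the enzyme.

Such agreement is inconclusive. Heavy stimulation may overwhelm the enzyme, and compartments can lose most of their protein while remaining visibly labelled. Replication corrects neither weakness.

A sensitive test dilutes the cytokine until recruitment is just reliably measurable, which may be hundreds of times below the standard dose. There, and at several higher doses, measure background-subtracted intensity on compartments chosen independently of the stain. Calculate the reduction as 1 − (mean with enzyme / mean without). Because masking has been little studied, locate the responsive range for each system, and accept a negative only across that range.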